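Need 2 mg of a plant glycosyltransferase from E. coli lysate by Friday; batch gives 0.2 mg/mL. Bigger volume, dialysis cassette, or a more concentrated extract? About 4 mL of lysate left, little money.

I'd use dialysis, since lysate is your limiting ingredient. At one third lysate, your 4 mL makes 12 mL of batch reaction and about 2.4 mg of crude protein, which probably means 1.2 to 1.7 mg after purification. Dialysis often gives three to five times more per mL by supplying substrates and removing phosphate. Concentrating the extract adds no ribosomes and risks losing activity. Very concentrated batch reactions can also need extra NTPs just to approach the usual yield per mL.

Tonight, set up a 1 mL reaction against 10 to 15 mL of feed, with a small batch control alongside. Use a 10 to 14 kDa membrane. Well-rinsed dialysis tubing works as well as a cassette and costs much less. The feed should match the reaction's buffer, salts, magnesium, amino acids, nucleotides and energy source, without lysate, DNA, tRNA or enzymes. Remember to include the salts that the lysate contributes. Rock gently for 16 to 20 hours at 20 to 25 °C, because plant glycosyltransferases often aggregate when warmer.

Tomorrow, spin both reactions and compare total and soluble protein on a gel, with an activity assay if you have one. Then scale to make about 4 mg of soluble protein, allowing for purification losses. At 0.8 mg/mL, that takes 5 mL of reaction, 1.7 mL of lysate and 50 to 75 mL of feed, leaving enough lysate for a repeat. Check your reagent stocks first, as the feed is the main expense.

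Batch is the better choice if crude enzyme will do, if you can't afford the feed, or if the extra protein is insoluble. Shake it in a shallow layer in a flask, because yields often fall in deep tubes. If your plasmid suits BL21(DE3), transform it today as a cheap backup, then induce a litre with 0.1 to 0.2 mM IPTG overnight at 18 °C.

If you're purifying on nickel, dilute the reaction about fivefold in binding buffer first so that DTT and other components interfere less.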